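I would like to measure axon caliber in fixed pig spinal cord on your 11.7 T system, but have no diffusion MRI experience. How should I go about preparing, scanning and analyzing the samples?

Start with one pilot sample and plan to validate it with histology. Ask the facility for the maximum gradient strength first, since that determines the smallest measurable caliber. Several hundred mT/m gives sensitivity to the cord's large axons, while finer ones need 1,000 or more.

Cut 2 cm segments, fix promptly in 4% paraformaldehyde for about a week, then wash in refrigerated PBS with regular changes for one to two weeks to recover signal. Immobilize each in a tube of Fomblin or Fluorinert, remove bubbles, and let it reach bore temperature.

Have the physicist set up a diffusion spin echo with 150 to 200 µm pixels and 1 mm transverse slices. For an overnight pilot, try four or five diffusion weightings from b = 2,000 to 25,000 s/mm² as gradients allow, with 30 to 60 directions each and interleaved unweighted images. Keep echo time and temperature constant.

Denoise in MRtrix3, then fit a cylinder model such as ActiveAx, using ex vivo diffusivities and an immobile water compartment. If you need size distributions, consider AxCaliber, which uses several diffusion times measured across the cord.

Expect values above histological means, because large axons dominate the estimate. Save adjacent tissue in glutaraldehyde at dissection for microscopy, and check that both methods rank the tracts similarly.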